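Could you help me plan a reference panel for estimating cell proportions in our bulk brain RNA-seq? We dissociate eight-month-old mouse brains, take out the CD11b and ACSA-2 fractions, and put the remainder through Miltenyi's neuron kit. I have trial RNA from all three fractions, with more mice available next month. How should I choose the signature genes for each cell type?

Establish what your neuronal fraction contains before choosing any genes. The kit's cocktail can deliver 90% purity or better, but endothelial cells and oligodendrocytes sometimes escape it. Their transcripts would look neuron-specific beside your two glial references, and your model would count vessels or white matter as neurons.

1. Test the trial RNA by RT-qPCR for Pecam1, Cldn5 and Olig2 against Map2 and Tubb3. Include Kcnj8, Rgs5, Aif1 and Gfap.
2. If endothelium remains, add 10 µL of CD31 MicroBeads alongside the 20 µL of anti-biotin beads in future preparations. For lingering oligodendrocytes, try anti-O4 depletion ahead of the cocktail.
3. Repeat the markers, since these fixes have limited support and experience varies among laboratories.
4. Quantify the RNA. You might recover only tens of thousands of neurons, or many times that. Below about 100 ng, use one low-input library method for all three fractions.

Then select genes consistently enriched in each verified fraction. Add endothelial and oligodendrocyte references too, because your bulk tissue contains both.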